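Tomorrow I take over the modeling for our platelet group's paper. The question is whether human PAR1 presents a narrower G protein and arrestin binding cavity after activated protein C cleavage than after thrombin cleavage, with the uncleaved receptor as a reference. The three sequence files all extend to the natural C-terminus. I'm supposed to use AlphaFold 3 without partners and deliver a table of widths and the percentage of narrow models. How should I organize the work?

The percentage only makes sense if I know what is in each cavity. AlphaFold 3 frequently folds human PAR1's disordered C-terminal tail back into that site when the receptor has no partner. Running the files as they are and tabulating distances would lump those models in with the empty ones.

My first task is therefore a pilot of about 25 models for each of the three forms, with the seeds written down. I'll mark every model that has tail residues in the cavity. With no marks at all, I keep the files and repeat the inspection on the full run.

With any marks, I need a second set of predictions. It's tempting to delete the tail from the coordinates, but everything else would stay frozen and I'd learn nothing. I'll reuse the seeds on inputs ending at residue 390, counted on the full-length protein, which leaves in helix 8, the short one after the last transmembrane helix. I'll make sure it still folds, and try a cut a few residues later to see that the answer holds.

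For width I'll take alpha carbons 200 and 314, and also 290 and 375, correcting for any renumbering in the output. I want each form's full distribution and narrow share at both lengths. Tail-free predictions are wide for the thrombin product and tend toward narrow for the activated protein C product. My guess is that an inserted tail moves helices, though it could merely fill an already open form, so one form can't stand in for the others.

The full run will be 20 seeds with five models each, or 100 per form. I'll label the percentages as model counts that suggest experiments, since they aren't equilibrium populations.

If both lengths agree at that size, either can supply the table. If any form differs, I'll report by how much, note that cutting also removes real tail contacts, and build the entire table from inputs ending at 390.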